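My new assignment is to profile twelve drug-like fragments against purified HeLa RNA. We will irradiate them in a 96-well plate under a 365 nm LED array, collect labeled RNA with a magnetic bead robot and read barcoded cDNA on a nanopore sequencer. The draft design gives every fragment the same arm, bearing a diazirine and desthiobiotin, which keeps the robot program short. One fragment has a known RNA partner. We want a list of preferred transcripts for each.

A photoprobe records contacts made by any part of the molecule, including its handle. Desthiobiotin or its linker seems to have a weak affinity for RNA, so our shared arm could fill all twelve libraries with background that conceals real partners. Changing the sequencer cannot undo that, and seeing a partner competed away would not exclude it.

I will redesign the arm with just a diazirine and a compact alkyne, and give the fragment-free arm its own wells. After irradiation and cleanup, I will add 0.1 mM desthiobiotin azide, 0.5 mM CuSO₄, 2.5 mM THPTA and 5 mM ascorbate for an hour at 37 °C. Another cleanup precedes denaturation and capture. Roughly half the RNA may go, but the cleaner signal is worth it.

Each fragment will be tested in triplicate against the fragment-free wells, with competition as follow-up. Support for this design is limited to a single ligand–RNA pair, so I will first check by RT-qPCR that our known partner is recovered well above two unrelated transcripts.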